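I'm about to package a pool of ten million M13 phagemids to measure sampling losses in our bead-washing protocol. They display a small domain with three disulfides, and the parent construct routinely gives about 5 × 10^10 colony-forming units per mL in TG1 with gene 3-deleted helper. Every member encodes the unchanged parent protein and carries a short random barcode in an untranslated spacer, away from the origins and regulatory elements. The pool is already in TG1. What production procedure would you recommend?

Your diversity lies entirely in a noncoding barcode, so every cell makes the same protein that you already package successfully. Use your ordinary helper superinfection.

A parent can be a misleading guide when randomization creates proteins that harm the host. Library titers can then drop by orders of magnitude, conceivably through reinfection via F pili, and F-negative producers with a resident helper genome become worthwhile. Your pool contains no such protein variants. Transferring it to another strain would only create another opportunity to lose barcodes.

Start with about a billion viable cells, giving 100 per barcode, in enough medium to allow several doublings. Grow at 37°C to mid-log phase, infect with your usual helper dose, and apply your established antibiotic selection and overnight conditions. Clear the supernatant and measure its titer on fresh TG1.

Multiply titer by input volume and divide by ten million to get average barcode coverage. At the parent's yield, 0.2 mL would give 1,000 copies each. Sequence that packaged input and use it as the baseline for your washing losses.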